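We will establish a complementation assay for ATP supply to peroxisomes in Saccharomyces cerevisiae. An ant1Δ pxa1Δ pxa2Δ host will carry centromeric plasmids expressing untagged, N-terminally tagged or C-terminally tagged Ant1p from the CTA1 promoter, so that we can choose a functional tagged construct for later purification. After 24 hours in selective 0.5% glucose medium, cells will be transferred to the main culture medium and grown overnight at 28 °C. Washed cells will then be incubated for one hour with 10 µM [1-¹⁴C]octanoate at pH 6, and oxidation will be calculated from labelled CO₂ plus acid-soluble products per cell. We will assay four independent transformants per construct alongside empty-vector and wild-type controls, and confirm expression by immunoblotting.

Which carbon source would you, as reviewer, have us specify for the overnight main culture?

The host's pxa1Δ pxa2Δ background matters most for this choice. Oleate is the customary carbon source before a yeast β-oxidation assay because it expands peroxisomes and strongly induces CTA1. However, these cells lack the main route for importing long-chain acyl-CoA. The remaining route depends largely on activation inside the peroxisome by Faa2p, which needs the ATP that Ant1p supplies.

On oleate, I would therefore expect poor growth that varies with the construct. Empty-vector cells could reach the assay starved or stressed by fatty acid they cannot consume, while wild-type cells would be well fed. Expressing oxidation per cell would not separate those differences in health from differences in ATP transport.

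That would weigh heavily if the cells had to grow for days on oleate alone. Here they are grown first on glucose and then induced for one night in a medium that normally includes yeast extract and peptone. Mutants unable to oxidize fatty acids are routinely prepared this way, so poor growth is not enough reason to give up induction.

Could oleate hide the activity of a working construct? It might if the protein under test also transported acyl-CoA, because oleoyl-CoA made during the culture could compete with ATP. But Ant1p is a dedicated adenine nucleotide carrier, and a terminal tag should not change that. The labelled octanoate bypasses the missing Pxa proteins and needs ATP for activation inside the peroxisome, so its oxidation should report how well each construct works.

I would therefore have you specify oleate, using the standard induction medium for every strain. It induces both your promoter and the pathway, giving a wide range between empty vector and untagged Ant1p in which to place the two fusions.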